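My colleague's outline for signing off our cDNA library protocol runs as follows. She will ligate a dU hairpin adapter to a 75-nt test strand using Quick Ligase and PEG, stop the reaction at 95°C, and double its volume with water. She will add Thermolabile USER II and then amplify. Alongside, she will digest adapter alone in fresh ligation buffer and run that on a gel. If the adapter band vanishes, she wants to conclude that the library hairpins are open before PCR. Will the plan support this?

**Review.** It will not. Her control should pass, since USER II cuts free adapter almost completely in fresh, full-strength ligation buffer. In the heated, twofold-diluted ligation, however, it cuts only about a tenth of the ligated product. She would approve a protocol that sends mostly closed hairpins into PCR. The cause is unknown, with an inhibitor in the heated reaction and unsuitable half-strength buffer both possible.

The essential change is to measure cleavage on the ligated test strand.

1. Ligate and heat it exactly as the protocol specifies, making enough for three portions and their controls.
2. Dilute the first portion as planned and add USER II directly.
3. Treat the second in the same way, but include CutSmart at 1×.
4. For the third, add 40 µL of water to 10 µL of undiluted ligation, purify on an RNA Clean & Concentrator column, and elute in 10 µL. Combine 5 µL of eluate with 3 µL of water, 1 µL of 10× CutSmart and 1 µL of USER II (1 U/µL). Incubate for 15 minutes at 37°C.
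5. Give every treatment its own no-enzyme control, processed and loaded identically, so that column loss is not counted as cutting.
6. Run the pairs on a denaturing gel and quantify the intact ligated band. The cleaved fraction is 1 − (treated intensity / untreated intensity).

She should expect about 85% cleavage from the third treatment, with about 10% column loss for picomole amounts of a product near 100 nt. That treatment changes the buffer and removes ligase and PEG at once, so she should copy it whole before altering any part. If the real samples will be trace cDNA, she should measure recovery at that level too.

If either direct treatment cuts the ligated strand well, she can adopt it. Otherwise, the signed protocol should specify column purification followed by digestion in CutSmart.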